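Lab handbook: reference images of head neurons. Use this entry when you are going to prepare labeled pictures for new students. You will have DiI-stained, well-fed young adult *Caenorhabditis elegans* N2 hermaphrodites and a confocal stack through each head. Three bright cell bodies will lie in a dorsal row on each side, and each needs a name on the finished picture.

1. Orient the stack with the nose to the left and the dorsal side up, because the names are read along the body axis.
2. Project each side of the head separately, so that left and right cells do not overlap.
3. Label the dorsal row ASK, ADL and ASI from front to back. This order can mislead when carried into another species, such as *Pristionchus pacificus*, where axons and cilia suggest that a similar row is ADF, ASK and ADL. These animals are wild-type adult *C. elegans* hermaphrodites, for which the order is established, so position is sufficient.
4. Place each label beside its cell with a thin pointer, so that students can still see the outline and processes.
5. Add a scale bar, and put the strain, stage and side in the caption so that students can match the picture to their own slides.
6. Save the labeled picture with its original stack in the teaching folder, ready for use.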